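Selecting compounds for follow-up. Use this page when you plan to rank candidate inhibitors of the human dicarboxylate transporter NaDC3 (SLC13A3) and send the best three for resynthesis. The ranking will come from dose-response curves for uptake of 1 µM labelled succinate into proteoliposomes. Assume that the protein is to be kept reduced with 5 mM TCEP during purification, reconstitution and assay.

1. Validate the reductant before testing compounds. Succinate uptake by a bacterial relative, cysteine-free VcINDY, is lost entirely in liposome assays with 5 mM TCEP. A similar effect on NaDC3 would leave little signal to rank, and normalising to a TCEP-containing control would not repair it.
2. Read the pH of each completed buffer, because TCEP hydrochloride adds acid.
3. Process protein with and without neutralised TCEP through all three stages, so that the test includes carryover.
4. Compare initial rates at equal pH, sodium and potassium, since these can affect transport themselves. Subtract protein-free controls to remove background.
5. Retain the neutralised dose if both preparations work equally well. If TCEP depresses uptake, omit it or first try 0.5 mM, with β-mercaptoethanol as the alternative.
6. Fix the reductant concentration across all curves, so that differences reflect the compounds.

A new user may ask, "Can't I count on 0.5 mM being safe?" No. That dose fully preserves uptake in cysteine-free VcINDY, but NaDC3 is a different protein. Put it through steps 3 and 4, and start ranking once it passes.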